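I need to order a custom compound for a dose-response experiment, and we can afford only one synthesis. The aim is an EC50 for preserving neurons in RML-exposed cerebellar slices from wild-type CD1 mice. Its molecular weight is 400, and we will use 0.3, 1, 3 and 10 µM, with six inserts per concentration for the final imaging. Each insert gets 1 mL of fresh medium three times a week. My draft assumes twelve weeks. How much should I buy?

Buy enough for 24 weeks. An EC50 for protection requires damage in the controls, and twelve weeks will probably give a flat curve. These slices can follow roughly the live mouse's course, with prions levelling off around week 11 and neuronal loss appearing around week 20.

1. Schedule harvests on days 28, 56, 84, 112, 140 and 168. Keep the first four small, concentrate replicates on the last two, and make day 168 the primary comparison. Good cultures can survive this long.

2. Allow 24 × 3 × 1 mL = 72 mL per insert, or 432 mL per concentration. Your concentrations sum to 14.3 µM, so the final inserts need 0.432 L × 14.3 µmol/L × 400 µg/µmol, about 2.5 mg. Six more inserts per concentration for day 140 need about 2.1 mg. Add any earlier dosed harvests and overage, then the same again for a backup batch, since poor cultures can die midway.

3. Track untreated infected slices by RT-QuIC. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Cross-check with protease-resistant prion protein, because the measures can diverge late. Provisionally allow nine to ten more weeks for degeneration.

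4. Measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. Do not count on gliosis for advance warning.

5. Fit the EC50 only if untreated infected slices have lost signal against age-matched mocks. Otherwise, the run is inconclusive. Overlap on days 84–112 is expected, so keep going.

The timing rests on sparse evidence, and subtle loss could start sooner. Shorten the run only if your own pilot shows that.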